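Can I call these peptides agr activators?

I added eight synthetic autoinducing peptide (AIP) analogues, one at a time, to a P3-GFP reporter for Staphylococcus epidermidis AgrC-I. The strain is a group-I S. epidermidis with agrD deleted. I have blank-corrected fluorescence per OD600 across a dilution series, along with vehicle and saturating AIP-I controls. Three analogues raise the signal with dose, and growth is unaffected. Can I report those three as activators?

The direction and size of an AgrC response depend partly on the cell that houses the receptor. When AgrC and AgrA are moved into Bacillus subtilis, some native inhibitors activate when added alone. S. aureus AIP-III, for example, gives roughly 70% of the cognate response on AgrC-I there. Basal AgrA activity can also squeeze the window to about twofold. Activator calls from such strains need a competition test and confirmation in the original species.

Your receptor is already in S. epidermidis, so there is no change of host to account for. Yes, report the three as activators.

With F as your corrected fluorescence per OD600, calculate activation at each dose as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle). Fit dose–response curves, and give the EC50 and plateau with their uncertainty across independent cultures. An analogue that levels off clearly below AIP-I is a partial agonist, as in any receptor assay. Describe the other five as not activating over the range tested.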